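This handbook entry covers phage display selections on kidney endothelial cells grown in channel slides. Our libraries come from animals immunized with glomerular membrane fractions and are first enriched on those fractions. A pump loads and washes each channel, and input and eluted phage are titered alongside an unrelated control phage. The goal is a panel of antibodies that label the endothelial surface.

1. Seed extra channels with the target cells a week early to deposit matrix. Glomerular fractions can contain basement membrane, so matrix binders may outnumber surface binders. Collagen coating lacks most of their antigens.
2. Clear those channels briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse well, and stain a spare to confirm retention. Avoid enzymes, which can digest the antigens.
3. From the first round onward, incubate phage in blocked matrix channels at 4°C, then send the unbound fraction directly into live-cell channels. This matters most, because any round without subtraction can amplify matrix binders.
4. Wash, elute and titer both channels, but amplify only the cell eluate. The matrix eluate serves as a measurement.
5. Compute output over input for each, and continue until cell recovery greatly exceeds matrix and control recovery. The control alone is insufficient because both kinds of binder surpass it.
6. Screen finished clones on both surfaces. This procedure is adapted from limited yeast display experience, so confirm that it works for your phage.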